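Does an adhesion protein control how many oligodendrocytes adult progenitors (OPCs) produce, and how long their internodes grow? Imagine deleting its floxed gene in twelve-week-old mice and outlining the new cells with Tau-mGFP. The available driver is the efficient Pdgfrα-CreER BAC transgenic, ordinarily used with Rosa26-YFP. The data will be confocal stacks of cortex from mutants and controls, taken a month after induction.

Change the tracing driver to the separate, less efficient Pdgfrα-CreERT2 line, checking that you have the 2008 transgenic and not the 2010 BAC line. The reason follows from how an image becomes a count.

A cell turns green when Cre recombines the reporter and the cell expresses it. The image therefore depends on both alleles, and reported specificity with Rosa26-YFP cannot vouch for another reporter. With Tau-mGFP, the efficient driver gives GFP throughout motor cortex and corpus callosum, leaving individual cells unidentifiable. The cause is unknown, as is its reach beyond one adult C57BL/6 colony.

It follows that each new pairing needs a pilot before cohorts are bred. Stain for GFP and PDGFRα at day 7 and the endpoint, alongside same-genotype littermates given vehicle. Require resolvable lineage cells and nearly blank controls. If vehicle animals are also broadly green, lowering tamoxifen cannot help.

Next, the number of green oligodendrocytes depends on both how many OPCs were labeled and what they did afterward. To compare fates, classify cells by PDGFRα and morphology, and first check that the labeled fraction of OPCs matches between genotypes.

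The target gene recombines separately from the reporter, so measure its deletion independently of GFP. After four daily gavages of 300 mg/kg tamoxifen, a rough guide based on one gene is deletion in half of OPCs, versus 90% with the efficient line. Undeleted cells pull the mutant average toward the control.

Cell numbers therefore need a check with fuller deletion. Use the efficient driver without Tau-mGFP, giving 0.2 mg/mL EdU in drinking water for 24 days from day 7 after the first dose. Confirm that nearly all OPCs contain EdU, then compare EdU-positive, CC1-positive cell densities.

Since EdU reveals no sheaths, report internode lengths as findings under partial deletion, and judge production with both experiments in hand.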